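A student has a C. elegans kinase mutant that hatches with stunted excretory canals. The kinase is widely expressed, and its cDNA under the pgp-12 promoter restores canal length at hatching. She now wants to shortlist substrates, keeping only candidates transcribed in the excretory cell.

**How can such rescue arise?** The kinase could act locally or elsewhere, because pgp-12, like glt-3, also drives expression in other embryonic tissues.

**Is her filter justified?** Not yet, since it assumes autonomy. She should image her driver in whole embryos during outgrowth, then confirm with T28H11.8-driven rescue or cell-specific depletion before discarding candidates.

**What does ZF1-based depletion require?** It needs a tag-only, no-driver control, because endogenous ZIF-1 destroys tagged protein in early somatic cells. If the kinase is needed then, she should use zif-1(gk117).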